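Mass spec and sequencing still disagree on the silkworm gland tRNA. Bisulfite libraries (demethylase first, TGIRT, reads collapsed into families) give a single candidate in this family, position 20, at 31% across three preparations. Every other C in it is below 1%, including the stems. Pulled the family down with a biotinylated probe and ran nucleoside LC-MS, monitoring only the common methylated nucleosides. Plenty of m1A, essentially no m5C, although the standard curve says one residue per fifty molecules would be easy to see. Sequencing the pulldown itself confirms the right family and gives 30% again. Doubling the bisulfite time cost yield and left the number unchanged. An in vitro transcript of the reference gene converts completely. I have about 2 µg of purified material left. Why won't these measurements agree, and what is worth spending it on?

My best bet is a modified U, probably acp3U, in family members encoding T at position 20. It survives demethylase and TGIRT often reads it as C, so collapsing with C20 genes makes it look like m5C. Longer bisulfite treatment wouldn't change that, your transcript lacks it, and your LC-MS didn't monitor it. Real m5C at 31% would be about fifteen times your easily detected level.

First, check the individual genes and split existing reads by isodecoder, which costs nothing. Assign reads using other positions, since miscalled reads mimic the C20 variant. If all expressed members encode C, this explanation fails. Then, or if retention persists in C20 members, consider another modified C, such as hm5C. Check the existing run for Cm and m3C, if monitored.

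Next sequence about 100 ng without bisulfite, with and without demethylase. C calls in T20 members that survive demethylase suggest acp3U, while mismatches in C20 members that disappear suggest m3C. Multiply the T20 share of transcripts by their C miscall rate, and see whether that approaches 31%. If members are inseparable, look for the signature in T20-only families in total tRNA.

Sequencing alone can't identify the modification, so spend about 500 ng on high-resolution, untargeted nucleoside LC-MS, including acp3U, dihydrouridine, hm5C, f5C and ac4C, with the transcript and an enzyme blank as controls. Keep digestion near neutral pH to protect labile bases.

Reserve the rest for RNase T1 fragment LC-MS/MS to place any candidate, checking first that the predicted fragment is informative. Meanwhile, exclude the site from your m5C calls and, if T20 members are expressed, report it as probable misincorporation at a modified uridine.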